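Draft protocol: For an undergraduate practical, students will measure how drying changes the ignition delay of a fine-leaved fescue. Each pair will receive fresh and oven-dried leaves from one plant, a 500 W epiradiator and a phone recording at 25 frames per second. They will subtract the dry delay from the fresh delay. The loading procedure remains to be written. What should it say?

Comments: This exercise subtracts one brief interval from another, so both must be long enough to time. Drive a process too hard and it finishes during handling, leaving a difference made mostly of handling noise.

Students will naturally drop the fescue onto the disc. Fine grass can ignite instantly there, so they could understate the effect of water or miss it altogether. Weaker heating should give delays of about 1–4 s, subject to a rehearsal on your equipment.

1. Secure 2-mm wire mesh about 1 cm above the disc.
2. Check for 370–400 °C at the empty mesh.
3. Rehearse with 0.2 g of 2-cm segments. Move the mesh up if dry leaves flame immediately, or down if fresh ones merely smoulder.
4. Lock the height, and have students count frames from placement to first flame.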